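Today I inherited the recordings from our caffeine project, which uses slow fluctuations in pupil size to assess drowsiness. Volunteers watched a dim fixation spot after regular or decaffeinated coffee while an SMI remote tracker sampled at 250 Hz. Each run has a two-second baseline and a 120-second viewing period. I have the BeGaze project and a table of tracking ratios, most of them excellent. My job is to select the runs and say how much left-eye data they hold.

I am tempted to multiply each ratio by 120, but I need to think about what it counts. SMI does not treat blink-labeled samples as lost, and it apparently never decides that a blink has gone on too long. If the left pupil vanished for 40 seconds under that label, a run could score almost perfectly with a third of its signal absent. The ratio can only be my first filter.

I will export raw timestamps, diameters and event labels for both eyes, but judge the left, since the eyes can drop out separately. Before any smoothing or interpolation, I will count its samples with a positive diameter and no blink label. That count over 250 is measured seconds, and measured seconds over 120 is coverage. This is the number that matters most.

Next I need each run's longest blink. Real ones take a few hundred milliseconds, so rejecting runs with one above 5,000 ms still tolerates a sleepy volunteer briefly rubbing an eye. I will look at coverage as well, because many smaller gaps could slip past that rule.

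A poor baseline would spoil its entire corrected run, so baselines get a separate test: at least 200 valid samples and no blink above 500 ms. Then I will cut 100 ms on either side of every blink, complete the cleaning, and count again for usable seconds. My report will give the median and minimum of both measured and usable time in retained runs, and how many runs each rule removed. I should warn the team that this could be many.

The evidence for these cutoffs is narrow, and our recordings may be clean. I will adjust them from our blink and coverage distributions, and plot coverage against the ratio. Wherever those disagree, I will view both eyes' traces with blinks marked, looking for long or one-eyed gaps that suggest lost tracking.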